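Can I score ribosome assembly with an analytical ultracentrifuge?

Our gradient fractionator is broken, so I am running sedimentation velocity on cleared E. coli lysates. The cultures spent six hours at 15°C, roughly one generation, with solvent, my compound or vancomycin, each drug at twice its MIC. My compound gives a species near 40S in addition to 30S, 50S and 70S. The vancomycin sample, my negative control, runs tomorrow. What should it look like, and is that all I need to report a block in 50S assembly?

Be ready for a species near 40S in the vancomycin sample too. Although the drug targets the cell wall, a generation of exposure at 15°C can produce a particle that sediments where true 50S precursors do. Lysis is the suspected cause. The evidence is thin, so tomorrow's run will have to tell you how much you get. Your instrument separates by sedimentation, just as a gradient does, and cannot identify a precursor from position either.

You need to show that your particle forms early, has a precursor's contents and can mature. Hand-collected sucrose gradients will do.

1. Confirm the MICs and generation time at 15°C. Carry solvent, vancomycin and chloramphenicol through every time point. Translation inhibitors make odd particles too, probably by limiting ribosomal protein supply.
2. Most importantly, harvest sooner. Add [14C]-uridine with the drug, sample at about five minutes, one hour and six hours, and read both counts and A260. A peak confined to the last sample may be damage.
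3. Follow turbidity and RNA release. If cells lyse or vancomycin gives a peak, compare earlier harvests.
4. Use primer extension to find immature/total 5′ ends for each rRNA, against matching solvent fractions. Assign the subunit from absolute 16S and 23S amounts.
5. Quantify proteins by mass spectrometry against 15N-labeled ribosomes. Degraded particles can also lack late-binding proteins, so look for assembly factors such as DeaD and RbfA.
6. Wash out the drug and chase with a 1000-fold excess of unlabeled uridine. Allow three hours for label to reach mature particles. Chase the solvent culture too, since leftover label keeps entering ribosomes for about half an hour.
7. Call the block direct only if bulk translation, cell-free translation and ribosomal protein synthesis all continue above the MIC.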